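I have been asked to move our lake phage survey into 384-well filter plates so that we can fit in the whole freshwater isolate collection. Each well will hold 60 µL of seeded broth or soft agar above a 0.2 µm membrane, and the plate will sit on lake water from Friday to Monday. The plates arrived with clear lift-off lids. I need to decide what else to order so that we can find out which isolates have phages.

I need adhesive PCR film, pressed onto every rim without loading the membranes. With lift-off lids, I cannot count on the lake water replacing lost liquid, so broth titres could fall and agar could yield nothing. I won't leave vents, since phages enter without wicking and enrichment works with restricted air. This format is unproven, so I'll first spike a reservoir with a known phage at 10^6 PFU/mL. I want unchanged volumes, host-free titres near the reservoir's, and much higher titres with its host.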